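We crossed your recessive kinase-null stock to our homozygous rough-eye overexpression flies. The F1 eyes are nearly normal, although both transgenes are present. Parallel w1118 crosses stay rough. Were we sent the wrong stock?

Probably not. An allele that is recessive on its own can still be a dominant suppressor in a sensitised eye. Your F1 flies have only one working copy of the kinase gene, and if the overexpressed protein depends on that kinase, halving the dose can largely restore the eye. This is how classic modifier screens work.

If the stock is balanced, the quickest check is to compare F1 siblings. Flies inheriting the null should be suppressed, while those inheriting the balancer should stay rough. Use a marker that doesn't affect the eye where possible.

The main alternative is another modifier in the stock's background, which w1118 doesn't control for. Cross your line to an independent null or a deficiency covering the kinase. Suppression there too strongly implicates the kinase, and restoring roughness with a genomic rescue construct would settle it. Kinase RNAi is a fallback if neither allele is available.

It's also possible that transgene expression has dropped. If you use GAL4, check that the stock carries no GAL80 or extra UAS construct, and test it against an unrelated rough-eye line or a reporter using the same driver. Keep all crosses together at 25°C and compare the same sex.

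A PCR or sequencing read across the lesion will confirm the stock's identity, but you may well have found a real interaction.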